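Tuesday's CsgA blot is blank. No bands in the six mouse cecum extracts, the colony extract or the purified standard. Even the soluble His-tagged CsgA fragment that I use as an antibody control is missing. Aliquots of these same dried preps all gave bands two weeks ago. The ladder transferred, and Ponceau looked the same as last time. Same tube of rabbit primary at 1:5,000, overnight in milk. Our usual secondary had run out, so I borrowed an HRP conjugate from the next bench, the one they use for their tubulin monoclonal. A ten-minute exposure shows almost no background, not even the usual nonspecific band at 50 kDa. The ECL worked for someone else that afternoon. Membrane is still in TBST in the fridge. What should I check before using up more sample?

The borrowed secondary is almost certainly anti-mouse, since most tubulin monoclonals are raised in mice, and it won't recognize your rabbit primary. Losing both the soluble control and the nonspecific 50 kDa band points to antibody detection, and you can probably rescue this membrane without using more sample.

1. Read the label on the borrowed tube. You need anti-rabbit IgG, whichever animal it was made in.

2. Wash the membrane in TBST, then add anti-rabbit HRP in 5% milk for an hour at room temperature, typically at 1:5,000 to 1:10,000. Wash three times for 10 minutes and develop. There is no need to strip, and the primary should still be bound. If bands are faint, repeat the overnight primary and then the secondary.

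3. If the borrowed tube was anti-rabbit after all, add a microliter of its working dilution to some ECL and image it. No light suggests dead or inhibited HRP, so use another conjugate in fresh, azide-free buffer.

4. If the HRP is active, dot some primary onto nitrocellulose, block and probe with the secondary. A signal shows that the pair works, so reprobe with freshly diluted primary in case it was omitted or misdiluted on Tuesday.

Start with your usual short exposure when you reimage, because ten minutes may saturate the standard.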